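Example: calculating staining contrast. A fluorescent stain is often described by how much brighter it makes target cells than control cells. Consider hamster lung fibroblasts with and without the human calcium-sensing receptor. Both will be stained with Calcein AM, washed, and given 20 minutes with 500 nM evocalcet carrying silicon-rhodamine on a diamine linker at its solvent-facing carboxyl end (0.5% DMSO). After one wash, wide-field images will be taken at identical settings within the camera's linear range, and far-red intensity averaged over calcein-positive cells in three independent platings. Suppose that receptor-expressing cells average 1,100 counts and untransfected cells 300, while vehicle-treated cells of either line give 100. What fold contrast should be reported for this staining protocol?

The probe first has to reach and bind the receptor, and a linker and dye this bulky could weaken binding. Attachment at the solvent-facing end makes severe obstruction less likely, though, and the 800-count excess in expressing cells suggests that enough binding survives at 500 nM. Any affinity loss is already reflected in the measured contrast.

Some probe will also remain in membranes or acidic compartments after one wash, while some bound probe will wash away. The untransfected cells put nonspecific retention at about 200 counts. That is a real part of this protocol's performance and belongs in the denominator. Finally, the camera adds its offset to autofluorescence and any slight calcein bleed-through. The vehicle-treated cells measure these together at 100 counts in both lines, and that should be subtracted because it does not come from the probe.

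Report a fivefold background-corrected contrast, calculated as (1,100 − 100)/(300 − 100), for 500 nM probe, 20 minutes and one wash. The uncorrected image ratio is about 3.7-fold.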